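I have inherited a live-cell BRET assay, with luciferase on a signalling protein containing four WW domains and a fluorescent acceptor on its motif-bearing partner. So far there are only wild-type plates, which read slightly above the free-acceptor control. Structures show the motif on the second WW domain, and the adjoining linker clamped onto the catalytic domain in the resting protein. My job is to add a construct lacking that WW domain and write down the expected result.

BRET arises when an acceptor sits close to the luciferase, so partner docked on any WW domain can contribute. Below saturation, binding roughly tracks the total of accessible fraction divided by dissociation constant for the four domains. My weak starting signal may just reflect a protein that is usually clamped shut.

This deletion cuts right beside the clamp. It could free three sites at the cost of one, so I'll write down an increase as my tentative prediction, with no figure attached. A mutation that unfolds the domain could do likewise.

For a dependable loss of binding, I'll remove the partner's motif and check that this also eliminates any rise. I'll compare constructs at matched acceptor-to-donor expression on at least three days, and assay each WW domain alone. If others bind, I have further sites and the structure still holds.

BRET also responds to distance and orientation, so I'll confirm a rise by pulldown. I won't attribute it to opening until I have tried an independent activating mutation with and without the deletion.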